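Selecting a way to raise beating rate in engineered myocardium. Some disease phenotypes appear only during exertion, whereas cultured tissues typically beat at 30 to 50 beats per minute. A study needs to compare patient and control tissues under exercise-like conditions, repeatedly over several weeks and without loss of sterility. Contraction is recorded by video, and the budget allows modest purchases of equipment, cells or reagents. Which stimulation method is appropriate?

Electrical field stimulation through carbon electrodes built into the culture lid is the best fit. It imposes identical rates on patient and control tissues and lets you film with the plate closed. Graphite rods, platinum wire and a biphasic stimulator make an affordable system.

Start with pulses of 2 ms per phase at about 1.5 times capture threshold, typically 2 to 5 V/cm. At 37°C, step through 1, 1.5, 2, 2.5 and 3 Hz for a minute each, then stop and watch for extra beats. Film at around 100 frames per second and confirm capture at every step. Two brief sessions weekly should limit training effects. Soak the electrodes in water and autoclave them between uses, since carbon retains drugs.

Exercise also involves adrenergic drive, so repeat the ramp with 10 to 100 nM fresh isoproterenol, then change the medium. Used alone, it gives poorly controlled rates. If spontaneous beating outruns the slower steps, compare at the faster ones. If the gene also acts in sympathetic neurons, as KCNH2 does, isoproterenol may miss irregular beating driven by hyperactive nerves. Testing that takes a separate experiment, fusing patient sympathetic organoids to the muscle and activating them with 30 µM nicotine under 100 nM atropine.

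Optogenetic pacing with virally delivered channelrhodopsin and blue LEDs is better if you need hours of stimulation daily, as it avoids electrolysis, but it requires even expression and transduced controls.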